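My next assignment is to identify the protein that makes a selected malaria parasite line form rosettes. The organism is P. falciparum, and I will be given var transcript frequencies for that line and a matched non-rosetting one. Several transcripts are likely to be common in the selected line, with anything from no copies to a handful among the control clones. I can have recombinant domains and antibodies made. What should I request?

Most people would start with the transcript missing from the control, raise an antibody, and stop when it stained nearly all mature infected cells. That can pick the wrong protein. The antibody can leave rosettes intact while the real adhesin is a variant also transcribed at a low level in the control. This is known from only one cultured line, but neither observation would demonstrate function in mine. A zero among a few clones could simply be a rare transcript.

So I need an NTS-DBLα and matching IgG for every abundant, enriched variant, whatever its head structure. I'll measure each domain's binding to uninfected erythrocytes by flow cytometry, with known binding and non-binding domains alongside. I'll also compare the antibodies for rosette disruption over 0.1–100 µg/ml for one hour at 37°C, against irrelevant and non-immune IgG.

A binder stays on my list even if its antibody doesn't block. A variant that fails both tests comes off when a rival passes. I'll request the full set now and assign the adhesin from those two assays.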